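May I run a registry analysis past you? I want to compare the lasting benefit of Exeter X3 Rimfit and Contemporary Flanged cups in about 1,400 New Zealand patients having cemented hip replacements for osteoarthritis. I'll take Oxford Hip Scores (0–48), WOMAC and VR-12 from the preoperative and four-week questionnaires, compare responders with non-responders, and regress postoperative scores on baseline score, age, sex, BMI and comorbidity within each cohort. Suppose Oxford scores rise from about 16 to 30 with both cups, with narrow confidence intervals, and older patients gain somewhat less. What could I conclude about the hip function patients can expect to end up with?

You could conclude that patients improve by about 14 points in the first month with either cup, but 30 will substantially underestimate the function they end up with.

I'm asking myself whether recovery is near enough complete at four weeks to stand in for the final result, and it isn't. Many patients are still sore, using sticks and avoiding bending, and the Oxford questions cover the previous four weeks, so they include the days just after surgery. Scores usually climb considerably over three to six months and level off by a year, at roughly 40. Narrow intervals and your responder comparison can't correct that timing.

The age effect could just reflect slower recovery in older patients. The tie between cups also says little about lasting benefit, since differences in wear or loosening take years to emerge.

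I'd use six- or twelve-month scores for attained function, then five-year or later scores and revision rates for durability. If four weeks is all you have, report it as early recovery.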